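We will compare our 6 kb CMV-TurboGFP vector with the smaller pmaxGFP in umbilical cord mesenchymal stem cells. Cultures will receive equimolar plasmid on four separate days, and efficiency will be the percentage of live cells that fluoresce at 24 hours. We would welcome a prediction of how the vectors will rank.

Most reviewers would worry that the larger plasmid supplies fewer copies, but equimolar dosing covers that. My concern is that the thing being detected changes along with the thing being tested. A group that is measured more sensitively can outscore another without being any better. Neuroscientists meet this when animals with fewer imaged neurons falsely appear to propagate activity more weakly.

Here the fluorescent protein sets the sensitivity. Cells with a weaker one hide in autofluorescence, and the shortfall would be charged to your vector.

I expect pmaxGFP to come out ahead even if the backbones are equally good. Merely replacing its GFP with the nonaggregating relative TurboGFP lowers apparent efficiency as well as brightness. Please add that construct, using your exact insert and translation start context. Within each day, compare it with pmaxGFP to measure the reporter's effect, and with your plasmid to rank the vectors.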